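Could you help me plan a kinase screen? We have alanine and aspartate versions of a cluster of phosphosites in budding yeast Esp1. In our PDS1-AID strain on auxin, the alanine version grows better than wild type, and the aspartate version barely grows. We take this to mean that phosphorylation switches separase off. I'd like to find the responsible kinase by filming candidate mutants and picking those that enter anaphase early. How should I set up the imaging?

Settle which phenotype to seek first, because you may be about to select the wrong one. Auxin can leave enough securin for cells to suffer from excess separase activity, unlike a deletion. Your plates could therefore mean that phosphorylation activates Esp1.

1. Give the degron parent either centromeric wild-type ESP1 or empty vector. Spot both at 25°C with and without 500 µM indole-3-acetic acid, tuning the dose for weak but measurable control growth.
2. If extra ESP1 is harmful, treat the aspartate allele as more active and the alanine allele as less active. If it rescues or has no effect, do not adopt that assignment.
3. Confirm the timing. Add auxin 30 minutes before G1 release and image spindle poles every minute. Elongation is premature when spindles pass 2 µm within 10 minutes of pole separation and 2.5 µm within 15. Hyperactivity should make this more common.
4. If both checks agree, seek kinase mutants that improve growth and reduce premature elongation on auxin. The aspartate allele should largely resist that rescue, provided it mimics phosphorylation faithfully.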